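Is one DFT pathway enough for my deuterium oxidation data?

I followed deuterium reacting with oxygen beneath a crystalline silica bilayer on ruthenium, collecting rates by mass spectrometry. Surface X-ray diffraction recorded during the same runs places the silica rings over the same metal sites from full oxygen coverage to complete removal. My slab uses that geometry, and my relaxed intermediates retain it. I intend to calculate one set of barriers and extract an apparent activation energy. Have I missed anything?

Best answer: One set is enough. Separate pinned and freely sliding calculations are needed when a weakly bound film's position during reaction is unknown, because the assumed position can strongly affect barriers. Your diffraction establishes that position throughout the reaction, and your structures reproduce it.

Go ahead with the film, adsorbates and upper ruthenium layers relaxed. Connect the intermediates with nudged elastic bands, using low oxygen coverage for deuterium dissociation and intermediate coverage for making water. As you inspect the paths, confirm that they keep the measured geometry. Include deuterium coming in and heavy water going out through each silica layer, and use the highest point on the adsorption path as its transition state. Calculate the uncovered metal for comparison.

Work out free energies with deuterium masses, then apply k = (k_BT/h) exp(−ΔG‡/k_BT) with site area and pressure factors. Solve the kinetics across your temperature range. The slope of ln(rate) against 1/T, multiplied by −k_B, gives the apparent activation energy to compare with experiment. To see which steps determine it, rescale each forward and reverse pair together.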